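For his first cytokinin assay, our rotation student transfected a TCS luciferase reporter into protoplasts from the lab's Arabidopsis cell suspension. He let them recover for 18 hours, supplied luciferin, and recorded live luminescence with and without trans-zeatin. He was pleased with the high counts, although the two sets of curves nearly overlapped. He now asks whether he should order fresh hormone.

The 18-hour recovery stands out, especially with such bright untreated wells. Luciferase produced during that wait has probably swamped the hormone's contribution. Fold induction equals 1 + induced signal/background, so it shrinks as background climbs, although endogenous targets can still respond.

Before replacing anything, he should transfect first thing, supply D-luciferin at 200 µM six hours after washing, and collect baseline readings. At hour seven he should add 1 µM trans-zeatin or vehicle and continue reading straight away. Six hours is a starting point, to be adjusted for the clearest separation relative to noise.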